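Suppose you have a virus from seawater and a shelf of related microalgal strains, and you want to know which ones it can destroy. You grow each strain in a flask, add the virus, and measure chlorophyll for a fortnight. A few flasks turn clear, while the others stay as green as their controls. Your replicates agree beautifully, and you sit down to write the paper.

Call those green strains resistant, and you may understate the host range. The same virus can sometimes clear them in soft agarose, which no number of replicate flasks will show you. Occasionally lysis appears only in liquid, so keep the flasks too.

Divide every starter culture in two. Infect one portion in liquid, embed the other in 0.15% agarose, and spot on the same lysate. Match light and temperature, read the plates after a week, and report each format separately. We know this from one algal system, so let the pairing tell you about yours.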